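An immunologist using OX40-Cre mice would naturally assume that the targeted gene disappears only from activated and regulatory T cells. It also disappears from epidermis and hair follicles, so a skin disease can be pinned on the wrong cells. A tool's known targets needn't be its only targets. Now take a signalling problem.

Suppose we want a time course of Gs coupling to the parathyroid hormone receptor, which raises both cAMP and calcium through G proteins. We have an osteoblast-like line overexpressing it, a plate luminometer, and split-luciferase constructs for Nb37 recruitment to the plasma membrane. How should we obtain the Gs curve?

We would again be trusting a tool's selectivity in unfamiliar territory, where any extra target gets counted under the expected name. For Cre, read Nb37; for T cells, Gs; for skin, possibly Gq/11, as the calcium hints. Our curve could run too high. Immunologists separate their contributors by transplantation, but ours share a cell, so we'll use a drug.

In HEK293 cells, Nb37 and KB1691 both report Gq/11-dependent signals from dual-coupled receptors such as VIPR1. In bone cells that is a suspicion, so test it. Give 1 µM YM-254890, a Gq/11 inhibitor, for 30 minutes and throughout the recording, alongside a DMSO control. If the traces match, you can drop the inhibitor. If it lowers the response, take what remains as your Gs curve.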